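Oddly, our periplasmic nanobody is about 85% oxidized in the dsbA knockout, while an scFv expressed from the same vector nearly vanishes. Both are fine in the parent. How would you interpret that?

My best guess is that both normally use DsbA, but the nanobody can manage without it. A typical nanobody has one conserved disulfide and often folds well while reduced, so it survives long enough for oxygen or cystine from the medium to oxidize it. An scFv needs a disulfide in each domain and is usually less stable, so DegP and other proteases get there first. Background oxidation only has to outpace growth, so 85% at steady state can hide a large drop in oxidation rate.

The main alternative is that the nanobody oxidized during extraction. Unless you already do this, add TCA directly to the culture to 10%, wash the pellet with cold acetone, and dissolve it in 1% SDS, 100 mM Tris pH 7.5 and 15 mM AMS. Run it on a nonreducing gel beside reduced, alkylated and unalkylated controls. If the oxidized fraction falls, handling was responsible.

The scFv could also be aggregated or poorly exported. The quickest check is to blot whole cells, periplasm and insoluble material from both strains. Signal in the pellet suggests aggregation, a slightly larger precursor suggests an export problem, and loss everywhere favors degradation. Weaker induction at 20 to 25 °C can help with all three. Restoring dsbA on a plasmid should bring the scFv back, while recovery in a dsbA degP double mutant, grown at 30 °C, would implicate proteolysis.

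To see whether aeration masks the nanobody's dependence, grow both strains from a thin inoculum in completely filled, sealed screw-cap tubes containing inducer, alongside a shaken pair. Use minimal medium without cystine, since rich medium can also mask the defect, and quench with TCA immediately on opening. If oxidation falls only in the knockout, the nanobody probably uses DsbA but can do without it in air.

To test for slow oxidation in aerated cultures, induce for about ten minutes, stop translation with an antibiotic your strain is sensitive to, and trap samples at 0, 2, 10, 30 and 60 minutes. I would expect the parent to be oxidized from the start and the knockout to catch up gradually. If the blot is too faint, fall back on a radioactive pulse chase.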